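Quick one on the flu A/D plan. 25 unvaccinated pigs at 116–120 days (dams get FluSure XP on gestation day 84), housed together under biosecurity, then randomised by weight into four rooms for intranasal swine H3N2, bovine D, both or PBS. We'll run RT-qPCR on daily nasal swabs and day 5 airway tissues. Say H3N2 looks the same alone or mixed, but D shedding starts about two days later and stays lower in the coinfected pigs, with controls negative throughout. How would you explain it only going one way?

My first thought is the sows' vaccine, since it could leave maternal antibody in these pigs. But FluSure XP contains influenza A antigens and no D, and by about 17 weeks that antibody should have largely waned. Any remainder would hinder H3N2 in both groups receiving it, which doesn't explain a selective loss of D. Shared housing followed by randomisation should also spread prior exposures across groups, and baseline sera would confirm that.

Next I wonder about combining the inocula. H3N2 neuraminidase removes sialic acids, and D needs 9-O-acetylated ones, but that modification makes them relatively resistant to cleavage, so I doubt brief contact could cost two days. I am assuming the same D dose and total volume in both groups. Swabs, transport medium and extraction are shared, so they would need to discriminate against D only when A is present. Competition in a multiplex PCR could do that, but it would need a large template imbalance, and singleplex reactions or a D spike into A-positive extract would readily exclude it.

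That leaves a real asymmetry, which I would expect from these viruses. Swine H3N2 is well adapted to pigs and should expand quickly, inducing type I and III interferons within a day or two. Bovine D is likely to be slower, so it meets an antiviral epithelium while its population is still small. By the time D could provoke a comparable response, H3N2 is already established or declining. Loss of shared target cells may contribute, and segment mixing does not, because A and D don't reassort.

I would read this as one-way viral interference, most likely from H3N2's head start in inducing innate immunity. I'd test that by measuring interferon-stimulated transcripts in the early swabs and confirming lower infectious D titres. Then, in porcine airway cultures, I'd give D a head start or block JAK signalling, either of which should relieve its suppression.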